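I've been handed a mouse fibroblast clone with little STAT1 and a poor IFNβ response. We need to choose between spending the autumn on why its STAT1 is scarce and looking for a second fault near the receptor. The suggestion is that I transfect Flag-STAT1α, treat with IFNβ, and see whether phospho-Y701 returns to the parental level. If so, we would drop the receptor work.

Would a restored band really mean restored signaling? Overexpression alone can get STAT1 phosphorylated on Y701, even in cells missing IFNAR1. I could see an apparent rescue with a broken receptor and cancel the very work we need.

I shouldn't assume that will happen. It rests on unquantified blots from one mouse fibroblast setting, while STAT1-GFP reports faithfully in U3A and Huh-7 replicon cells. Since the discrepancy has no settled explanation, even my similar cells and tag don't tell me what to expect.

First, I'll blot endogenous phospho-Y701 and total STAT1 in the untransfected clone and parent, with and without an hour of IFNβ. Scarce protein gives a weaker phospho band by itself, so I want to see whether phosphorylation falls further than abundance does.

Second, because rescue needs a construct, I'll test it in the parent, which signals normally. That takes six lanes: no transfection, control plasmid and STAT1, each untreated and treated, probed with both antibodies.

Third, I'll run those six in IFNAR1-knockout fibroblasts. A resting band with STAT1 but not control plasmid would identify background independent of the receptor. Secreted interferon might still add to it in the parent. These lanes only diagnose the problem.

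Fourth, if the parent starts high and hardly responds, I'll bring expression toward its natural level with less plasmid or a weak inducible vector. I can't count on that working, so I'll repeat the checks.

If the construct gives a low baseline and clear induction in the parent, I'll put it in the clone and score rescue as the IFNβ-dependent increase at comparable total STAT1. If it never does, I'll base my recommendation on the endogenous blots and won't drop the receptor work because of a transfected band.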